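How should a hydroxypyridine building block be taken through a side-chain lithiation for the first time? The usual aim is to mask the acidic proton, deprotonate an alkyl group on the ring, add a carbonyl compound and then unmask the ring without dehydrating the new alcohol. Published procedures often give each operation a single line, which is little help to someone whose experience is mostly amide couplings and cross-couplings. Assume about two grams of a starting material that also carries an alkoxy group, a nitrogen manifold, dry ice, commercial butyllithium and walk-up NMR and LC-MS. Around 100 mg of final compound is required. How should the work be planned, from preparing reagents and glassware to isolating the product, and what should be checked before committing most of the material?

I would use SEM protection for its mild removal, and rehearse the whole sequence on 100 mg first. Protect with SEM chloride (1.3 equivalents) and DIPEA (2) in dichloromethane. For a 2-hydroxypyridine, try dry DMF instead, which can steer chloromethyl ethers towards oxygen. A 2- or 4-hydroxypyridine can also alkylate on nitrogen, so check by HMBC. Carry the O-isomer forward, since the N-isomer may form a coloured anion yet fail to add.

Oven-dry the glassware, use anhydrous THF and titrate the butyllithium, with an experienced colleague supervising. Under nitrogen, make LDA (1.2 equivalents) at 0 °C, then lithiate at −78 °C for 45 minutes. Quench a sample with CD3OD and check by NMR, because alkoxy groups can direct ring lithiation. Add the dry carbonyl compound and quench cold after 30 minutes.

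Deprotect with TBAF in warm THF, or PPTS in methanol if the addition reverses, then purify by chromatography. Confirm the alcohol by NMR, since LC-MS can mimic dehydration. Then run 700 mg, reserving the rest.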